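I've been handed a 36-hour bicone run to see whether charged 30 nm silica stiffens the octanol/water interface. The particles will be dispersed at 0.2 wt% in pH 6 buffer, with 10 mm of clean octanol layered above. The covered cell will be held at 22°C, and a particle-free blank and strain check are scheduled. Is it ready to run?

Overnight temperature drift is the obvious worry, but the cell is thermostatted.

What gives me pause is that the probe feels material lying against the interface as well as material within it, so anything accumulating nearby could pass for film. Silica dispersed in overlying octanol does this: dissolved water probably aggregates it, and it rains onto even a repelling interface, driving the modulus steadily upward. Presaturation may aggravate that.

But gravity has to carry particles toward the interface. Mine start underneath it, in the buffer, and are denser than water. Any aggregates will head for the cup's floor. I therefore need no oil drying or settling series against water content. I'll run the blank, confirm that the strain is in the linear range, and record the 36 hours as planned.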